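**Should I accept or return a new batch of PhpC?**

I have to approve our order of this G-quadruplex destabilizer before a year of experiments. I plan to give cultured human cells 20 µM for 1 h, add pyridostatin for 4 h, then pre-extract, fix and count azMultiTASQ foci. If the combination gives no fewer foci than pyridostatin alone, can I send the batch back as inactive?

**Best answer:** No, that rule could reject good material. In HeLa cells stained this way, PhpC alone raises cytoplasmic foci roughly four- to fivefold, so don't assume your groups share a baseline.

Run untreated, pyridostatin-only, PhpC-only and combination samples. Counting cytoplasm and nucleus separately, compare pyridostatin with untreated and the combination with PhpC alone. Calculate absolute rises too, because a higher baseline shrinks fold rises by itself.

Repeat with γH2AX staining and 10 µM pyridostatin. In HeLa cells, PhpC roughly halves that fold rise. Keep the batch if it clearly blunts your γH2AX response, even with high azMultiTASQ counts.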